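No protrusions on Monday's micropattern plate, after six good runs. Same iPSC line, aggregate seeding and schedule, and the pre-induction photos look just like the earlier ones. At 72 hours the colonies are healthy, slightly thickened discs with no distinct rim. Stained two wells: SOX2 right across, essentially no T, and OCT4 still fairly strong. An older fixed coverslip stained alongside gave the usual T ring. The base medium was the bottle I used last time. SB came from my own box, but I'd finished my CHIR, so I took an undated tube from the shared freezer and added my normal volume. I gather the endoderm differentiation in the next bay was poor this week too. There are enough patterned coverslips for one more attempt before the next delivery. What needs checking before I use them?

Check the CHIR first. Absent T with persistent OCT4 and SOX2 suggests that the cells got little WNT activation, and your older coverslip clears the staining. The borrowed tube may be degraded or simply a weaker stock, so your normal volume would have underdosed them.

1. Make fresh CHIR, typically 10 mM in anhydrous DMSO, or borrow a dated aliquot that worked recently. Make sure it is fully dissolved and recalculate the dilution.
2. Test it in ordinary coated wells with your usual SB, comparing no CHIR, the suspect tube and fresh stock at your normal dose. Stain for T at 48 hours. If only the fresh stock works, go ahead with the patterns.
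3. Ask whether the endoderm run used the same CHIR. That would strengthen the case, although endoderm fails for many reasons.
4. If neither stock induces T, repeat with fresh medium, supplements and SB, test for mycoplasma and thaw an earlier vial. If both work, suspect an omission or dilution error on Monday.

Hold the coverslips until you have a positive result, then use that same stock and run an unpatterned well alongside. Freeze the remainder in single-use aliquots labeled with concentration and date.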